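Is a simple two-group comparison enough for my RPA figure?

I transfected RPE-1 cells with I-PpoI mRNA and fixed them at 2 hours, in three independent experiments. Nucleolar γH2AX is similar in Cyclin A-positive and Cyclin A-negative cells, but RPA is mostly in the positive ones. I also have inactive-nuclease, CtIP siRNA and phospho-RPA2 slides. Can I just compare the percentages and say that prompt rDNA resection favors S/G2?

What nucleolar RPA says about the cell cycle depends on how long the nuclease has been acting. From roughly 4 hours after mRNA delivery, G1 cells also become positive, possibly because repeated cleavage leaves lasting breaks. Someone who fixes only at 6 hours can therefore underestimate the S/G2 preference or miss it, and needs earlier samples.

You fixed at 2 hours, before that catch-up begins, and your groups are still distinct. The ordinary comparison is right, and you can do it with the slides you have.

1. Use the inactive-nuclease slides to choose an RPA cutoff, and apply it consistently.
2. Select cells with nucleolar γH2AX and split them by Cyclin A. Show their similar damage levels in the figure, so readers can see that the negative cells were cut too.
3. Score foci lying within nucleoli as well as along their edges. Most nucleoli have caps by this point, but a cap without RPA should not count as resection.
4. For each group in each experiment, divide the number of damaged cells with RPA by the total number of damaged cells.
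5. Plot the three pairs of percentages and report the difference, treating each experiment as one replicate.
6. Make sure the CtIP siRNA reduces the signal and that RPA2 is phosphorylated at Ser4/Ser8. Together, these support calling it resection.

If those controls hold, write that rDNA resection 2 hours after transfection occurs predominantly in S/G2 cells. Note in the legend that the Cyclin A-negative population is mostly G1. You would need more fixation times to describe what those cells eventually do, but your claim about prompt resection stands without them.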